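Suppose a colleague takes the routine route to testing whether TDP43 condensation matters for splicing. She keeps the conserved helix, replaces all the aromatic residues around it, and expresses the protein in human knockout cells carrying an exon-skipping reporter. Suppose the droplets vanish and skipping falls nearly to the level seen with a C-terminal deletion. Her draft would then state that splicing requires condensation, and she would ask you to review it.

The conclusion does not follow, even though the helix is intact. Her mutant also lacks the two flanking tryptophans, which contribute to reporter splicing in cultured human cells separately from enabling droplets. Substituting serine for those two alone substantially impairs the reporter while droplets continue to form. At least part of her deficit therefore has a cause other than lost droplets.

The informative construct has serine in place of the phenylalanines only, with the tryptophans, tyrosine and helix retained. It blocks visible condensation, yet shows only a small reporter deficit. She should compare it with wild type and the deletion at matched expression in her knockout cells.

The draft also relies too heavily on the reporter, since all-aromatic mutants keep substantial activity on endogenous transcripts. She needs RT-PCR of targets such as DNAJC5 and ITPR3 in stable lines with 2–4 µM nuclear TDP43, where the phenylalanine mutant gives roughly wild-type cryptic exon skipping.

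I would ask her to remove the claim that condensation is required and rebuild the figure around the phenylalanine mutant, showing reporter and endogenous splicing side by side.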